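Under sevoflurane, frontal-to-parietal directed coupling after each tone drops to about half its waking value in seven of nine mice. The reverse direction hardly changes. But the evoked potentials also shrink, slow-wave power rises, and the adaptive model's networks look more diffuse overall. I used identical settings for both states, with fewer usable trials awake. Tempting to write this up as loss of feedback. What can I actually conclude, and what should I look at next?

You can conclude that estimated frontal-to-parietal coupling falls under sevoflurane in most of your mice. That fits reduced feedback, but the main competing explanation is a change in signal-to-noise ratio. A weaker frontal response predicts parietal activity less well even if the pathway is unchanged. The stable reverse direction is encouraging, provided it sits above the noise floor and had room to fall.

I'd first compare both directions with a null made by shuffling trial pairings between regions, which preserves each evoked response but breaks trial-specific interaction. If the shuffled data show the same drop, the evoked waveforms could explain it. Refit after subtracting each state's average response, then add noise to the awake data to match each region's anaesthetised signal-to-noise ratio. If that reproduces the halving, you can't attribute it to feedback.

Next I'd examine the slow waves. Identical settings needn't fit both states equally well, and large shared fluctuations could produce your diffuse networks. Compare residual autocorrelation, use local bipolar signals if available, and examine bands above delta separately. With a normalised measure such as PDC, one connection can shrink simply because others grow, so cross-check with Granger causality in fixed windows. Exclude any burst suppression. If your model is a Kalman filter fitted jointly to all trials at around 1 kHz or more, it can add spurious connections despite fitting well. Check by fitting each trial and averaging the connectivity in both states, allowing for slightly later peaks.

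Unequal trial counts are the easiest problem to remove. Fewer trials tend to bias coupling upwards, which could inflate your waking values. Subsample the anaesthetised trials to match, around 100 times per mouse. Then test the state-by-direction interaction across all nine animals, and check anaesthetic depth and electrode placement in the two exceptions. Look before the tone too, since an equal drop there suggests a general state change.

If the asymmetry survives, I'd write that sevoflurane preferentially reduces frontal-to-parietal directed coupling, consistent with impaired feedback. If it doesn't, report altered evoked dynamics with direction unresolved. A causal claim would need perturbation, ideally stimulating each region while recording the other during waking, graded anaesthesia and recovery.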